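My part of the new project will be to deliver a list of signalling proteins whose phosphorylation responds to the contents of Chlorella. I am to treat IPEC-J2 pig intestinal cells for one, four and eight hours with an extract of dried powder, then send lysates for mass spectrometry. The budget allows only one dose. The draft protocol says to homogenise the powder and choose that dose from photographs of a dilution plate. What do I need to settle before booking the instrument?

The whole list rests on that one dose. If it is too high, I will catalogue injury, and if it is too low, I will see very little. For these cells and times, washing Chlorella before breaking it raises the tolerated amount by a factor of roughly ten to a thousand. The draft could leave me far below what is usable, so I need both limits for our lot.

I'll suspend 2 g in isotonic medium to make 20 mL and split it. One 10 mL portion gets two washes in medium with low-speed spins, then goes back to 10 mL. I'll keep the wash liquid. Both portions get the same bead treatment at 4°C, a microscope check for breakage and ten minutes at 200 × g. The supernatants go into aliquots at −70°C.

One plate will hold both extracts, the washes and medium alone. I'll count doses as original powder, go from 1% to 0.0001% in tenfold steps and then fill in around the limits. I must score rounding and detachment at eight hours, my longest treatment. If the washes hurt the cells, I'll know something harmful came off.

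Matching limits would let me drop the washing. If the washed extract looks gentler, I need to rule out having simply made it weaker. I'll read pigment in both, subtract the medium blank and compare damage at equal pigment. If the advantage goes away, I'll put it down to lost material.

Washed extracts still change gene expression in IPEC-J2 cells, but that doesn't guarantee the signalling we want. Given a real gain, I'll confirm a phosphorylation response by western blot before committing to washed material. Both limits will go in the report. Then I'll take half the limit of the preparation I choose, confirm healthy monolayers at eight hours and book the instrument.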